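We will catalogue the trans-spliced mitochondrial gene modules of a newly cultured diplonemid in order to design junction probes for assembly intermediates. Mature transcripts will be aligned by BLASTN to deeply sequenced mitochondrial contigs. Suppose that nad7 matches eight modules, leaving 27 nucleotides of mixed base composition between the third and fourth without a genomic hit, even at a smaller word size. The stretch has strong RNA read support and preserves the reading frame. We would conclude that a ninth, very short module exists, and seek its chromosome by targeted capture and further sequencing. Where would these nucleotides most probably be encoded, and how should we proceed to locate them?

The search assumes that the mature RNA still resembles the DNA encoding it, and in diplonemid mitochondria that can fail locally. Strong read support and an intact frame make an artefact unlikely, so I accept the 27 nucleotides as real.

Could there be a ninth module? Very short modules are plausible in this group, but an exact 27-nucleotide match should have appeared at reduced word size. Its chromosome would have to be absent from a deep assembly that recovered all eight others. Repetitive chromosomes can assemble badly, so that remains possible, though it isn't my first choice.

Editing is the alternative. Diplonemids append uridines at module ends, but that would give a U tract, which this mixed stretch isn't. They also carry out C-to-U and A-to-I substitutions, sometimes in dense clusters, with inosine read as G in cDNA. Such a cluster could destroy every BLAST seed while leaving a mixed composition. If it lay at a module's end, the alignment would simply stop early, and the edited remainder would look like a missing piece. Capture probes copied from the RNA could then miss the DNA for the same reason.

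I therefore think these nucleotides are most probably already in the contigs, in unedited form, directly after the aligned part of module three or directly before that of module four, perhaps split between them. I'm fairly confident, though the species is uncharacterized.

I'd postpone capture and align the stretch to those two flanks, treating A and G as equivalent and likewise C and T. Mismatches running consistently from genomic A to RNA G and genomic C to RNA T would support editing. I'd confirm it in unedited or partly edited precursor reads, then design junction probes around the corrected boundaries and editing states. Only if this search fails in the flanks and across the remaining DNA reads would I pursue a new chromosome.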